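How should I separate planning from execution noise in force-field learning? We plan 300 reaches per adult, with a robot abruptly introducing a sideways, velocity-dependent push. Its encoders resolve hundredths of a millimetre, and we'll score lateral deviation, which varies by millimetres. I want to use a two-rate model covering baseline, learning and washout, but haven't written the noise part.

Sensor jitter is the usual worry, but yours is far too small to matter. Think instead about describing noise across such different phases, because anything you hard-code wrongly will be offset in what you estimate. Electrophysiologists who plug exaggerated sodium permeability into a dye calibration get a tidy line and a falsely sensitive dye.

Your tempting shortcut would be constant variances. With visual rotations, these overestimate execution noise and underestimate planning noise, probably because the fast state's noise rises with its magnitude. For force fields, that is a suspicion to test.

Write three versions: constant variances, fast planning variance s² + κ²(fast state)², and execution variance σ² + λ²(previous error)². Fit each person, subtract the noise-free trajectory, and average the residual lag-one autocovariance across people in roughly 21-trial windows. Process simulations from each version identically. After field onset, added planning noise should raise the curve and added execution noise should lower it. Choose the version that tracks your curve, giving that more weight than a few AIC points.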